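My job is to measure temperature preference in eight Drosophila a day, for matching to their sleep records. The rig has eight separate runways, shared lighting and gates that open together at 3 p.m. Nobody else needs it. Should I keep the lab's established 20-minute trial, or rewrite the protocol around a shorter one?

A long wait for each individual makes me think of backlogs. When subjects go through one after another, the later ones are measured at a different hour, and any daily rhythm contaminates the comparison. With flies, those at the back read warmer. That is why it usually helps that a single fly settles in about three minutes: one reading then lets many more share a narrow window.

But this trouble needs a queue, and I have none. Eight flies enter eight runways together, and all are read at 3:20. Shortening the trial would give much the same values, with no extra flies to fit in.

I'll keep the established protocol, equilibrating the gradients, opening the gates at three and recording each fly's temperature twenty minutes later.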